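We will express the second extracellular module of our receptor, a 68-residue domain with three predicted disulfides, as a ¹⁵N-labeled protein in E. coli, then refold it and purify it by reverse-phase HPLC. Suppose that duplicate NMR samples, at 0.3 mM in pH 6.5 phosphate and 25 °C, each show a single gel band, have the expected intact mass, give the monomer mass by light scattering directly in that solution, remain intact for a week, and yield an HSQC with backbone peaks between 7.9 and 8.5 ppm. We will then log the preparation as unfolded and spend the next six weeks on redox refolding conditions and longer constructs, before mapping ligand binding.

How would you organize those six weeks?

The step I would question is logging the preparation as unfolded and moving straight to redox conditions. Amide shifts confined to 7.9–8.5 ppm do suggest little stable tertiary structure, but only in that buffer. They do not establish that the disulfides or boundaries are wrong.

Your checks dispose of several explanations. Light scattering in the NMR solution argues against aggregation, the gel and week-long stability argue against proteolysis, and the mass confirms identity and, if it resolves the six-dalton difference, oxidation. A compact helical fold can have modest dispersion, but rarely this little. Scrambled disulfides remain possible because all fully oxidized isomers weigh the same.

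However, nothing described supplies a metal. Small, disulfide-rich extracellular modules often need calcium to become ordered, with LDL receptor type A repeats being the clearest example. Acidic reverse-phase purification would strip it away, and phosphate would not restore it. A correctly linked, calcium-free domain could therefore pass all your checks and give exactly this spectrum. I cannot say that yours binds calcium without the sequence, though conserved acidic residues near the later cysteines would strengthen the suspicion. The risk is that every new preparation, including the right one, would fail the same final assay for six weeks.

Spend the first two days exchanging one existing sample into a phosphate-free buffer such as Bis-Tris at pH 6.5, avoiding calcium phosphate precipitation, and record HSQCs before and after titrating calcium chloride to about 10 mM. If the peaks disperse, keep the construct and use the remaining weeks for assignment and ligand mapping with calcium present. If they do not, give weeks one to three to glutathione ratios and weeks four to six to longer constructs, keeping calcium in both refolding and NMR buffers, since correct pairing may itself depend on it.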